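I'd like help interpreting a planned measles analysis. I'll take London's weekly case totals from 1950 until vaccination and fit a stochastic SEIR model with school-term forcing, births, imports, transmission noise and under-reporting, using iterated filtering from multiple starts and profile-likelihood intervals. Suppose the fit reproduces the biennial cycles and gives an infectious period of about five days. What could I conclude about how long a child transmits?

An SEIR fit infers durations from the rise, fall and timing of epidemics. Its infectious period is the average time in the infectious compartment that best reproduces the totals, assuming a well-mixed population and a particular distribution of waiting times. Weekly counts constrain the overall generation time better than its division into latent and infectious stages.

That matters for London, whose totals combine many schools and neighbourhoods with imperfectly synchronised outbreaks. The model can absorb this structure, along with age-dependent contact, into its durations and transmission rate. Assuming exponential stages can also shift the estimate appreciably. Reproducing the biennial cycle offers little protection, because births and school terms can generate it across a range of infectious periods. Multiple starts and profile intervals check the optimisation and precision within the model, but do not measure these biases.

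You could conclude that five days is the effective infectious period for London under this model. It is plausible for measles, which is conventionally considered contagious from about four days before the rash to four days after, with sick children often withdrawn from contact sooner. This fit alone, though, cannot establish how long an individual child transmits.

To strengthen that interpretation, fit several much smaller towns, try gamma-distributed stages, and compare the implied generation time with household case intervals. Stable estimates would support a biological reading, while a trend with town size would suggest population structure is contributing.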